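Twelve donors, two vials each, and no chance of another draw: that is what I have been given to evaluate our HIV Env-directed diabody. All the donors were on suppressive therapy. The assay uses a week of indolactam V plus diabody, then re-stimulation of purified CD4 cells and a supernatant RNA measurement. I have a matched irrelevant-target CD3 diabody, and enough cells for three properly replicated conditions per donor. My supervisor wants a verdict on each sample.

Ordinarily I would run just agonist plus control (C) and agonist plus active (T), but that leaves any negative verdict ambiguous. Indolactam activates PKC, and such pretreatment can itself depress the later RNA response in some donors, possibly leaving my diabody nothing visible to do.

Ideally I'd add vehicle (V) and agonist alone (A) for everyone and read A/V. With only one spare condition, I must choose V, since it provides the only baseline without agonist pretreatment. C/V will stand in, assuming the control does little. I'll re-stimulate equal viable numbers from all three arms.

I'll write the flagging rule now, requiring a C/V decrease larger than replicate variation. Diabody activity will be 100 × (1 − T/C), from medians with a rank test, provided C has room to fall. Flagged samples without a reduction get the verdict "inconclusive."

Both ratios contain C, so a randomly low C could produce a flag and a null together. Given that, and the sparse evidence for masking, I'll present all twelve, combined and split.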